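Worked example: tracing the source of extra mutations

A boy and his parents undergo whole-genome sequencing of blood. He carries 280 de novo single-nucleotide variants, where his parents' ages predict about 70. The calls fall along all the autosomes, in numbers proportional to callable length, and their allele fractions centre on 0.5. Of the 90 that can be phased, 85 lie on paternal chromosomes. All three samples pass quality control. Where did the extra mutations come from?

A quick verdict of paternal hypermutation would be wrong if a deletion in the father's blood had hidden variants that he transmitted. That error, however, concentrates calls in the one region where he has lost heterozygosity. This boy's calls cover every autosome, so the ordinary interpretation stands.

Compare the paternal share, 85/90 or 94%, with the normal 77% using a binomial test. The excess is significant and, with allele fractions near one half, supports an origin in the father's germline. Next examine mutational signatures, any chemotherapy before conception and biallelic defects in his DNA repair genes.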